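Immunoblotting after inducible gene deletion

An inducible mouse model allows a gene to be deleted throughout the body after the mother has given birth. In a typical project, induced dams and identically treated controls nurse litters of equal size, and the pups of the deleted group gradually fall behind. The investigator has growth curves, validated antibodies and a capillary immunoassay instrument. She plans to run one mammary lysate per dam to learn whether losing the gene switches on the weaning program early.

Prepare at least two lysates per dam, one from thoracic gland #3 and one from inguinal gland #4. A lysate reports only on the tissue that went into it. Because #3 can be involuting while #4 retains normal signaling, even a very sensitive assay of #4 can give the wrong answer about the mother. Mixing the glands is no remedy, since protein from a large, active gland dilutes that from a shrunken one.

1. Log suckled teats and pup deaths from induction onward, and photograph the five pairs before dissecting.
2. Weigh #3 and #4 from each animal, however small they are. Also take any other abnormal gland, with a position-matched control.
3. Snap-freeze the same side in all animals, after trimming muscle off #3 and cutting the lymph node out of #4. Fix the opposite side. Where left and right look unequal, freeze and fix part of each.
4. Assay every lysate for pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, normalizing each phosphorylated STAT to its total protein.
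5. Score alveolar abundance and nuclear density in the matching sections.
6. Compare deleted and control dams at each position. For a regional claim, calculate #3 minus #4 for each dam and compare those values between groups. Repeat capillaries do not add replicates.

Look for alveolar loss together with higher pSTAT3, higher cleaved caspase-3 and lower pSTAT5. This pattern in #3 counts as involution even when #4 is unremarkable. A large casein peak is no assurance of milk delivery.

Before attributing regression directly to the deletion, check whether pups had deserted that teat, and confirm normal development of that position in virgin and late-pregnant animals. Support for such regional differences is still limited, so let the paired measurements show which position, if either, is affected in your model.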